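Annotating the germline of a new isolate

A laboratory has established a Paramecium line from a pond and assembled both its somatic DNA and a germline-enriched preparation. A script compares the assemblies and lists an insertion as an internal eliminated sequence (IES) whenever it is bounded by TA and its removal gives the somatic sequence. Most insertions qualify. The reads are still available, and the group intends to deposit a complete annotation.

Before depositing, test rejected insertions, and sites marked only by clustered read-alignment ends, as tandem pairs. Two IESs a few retained bases apart merge into one alignment gap. A single cut discards those bases, so the script loses both elements. Search each germline segment for the TA, spacer and TA seen at its somatic junction, allowing even one-base spacers. Accept two TA-bounded parts of at least about 26 bp each if their joint removal reproduces the somatic sequence exactly. Because this procedure is unbenchmarked, verify each split with spanning reads.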